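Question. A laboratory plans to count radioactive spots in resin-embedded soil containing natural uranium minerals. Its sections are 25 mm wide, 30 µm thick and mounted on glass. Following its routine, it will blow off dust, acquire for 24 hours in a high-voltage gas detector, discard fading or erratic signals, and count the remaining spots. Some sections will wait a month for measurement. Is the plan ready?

Model answer. Decay during the wait is the obvious concern, but natural uranium is far too long-lived for a month to matter.

A subtler issue is that spots stand in for objects, so any other source of spots would swell the total. In this instrument, surface air pockets can be such a source, probably through electrical discharge. Their spectra are not reliably distinctive, and they follow the sample when it is moved. They give themselves away by strengthening for hours before reaching a plateau, while true particles count steadily.

That problem, however, depends on a thick section. Below about 100 µm, pockets produce almost no spots, and these sections are only 30 µm thick. Dust and electronic artifacts can occur regardless, but the routine already deals with them. No further thinning or search for bubbles is needed. The laboratory should run the plan as written and state the section thickness with its counts.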